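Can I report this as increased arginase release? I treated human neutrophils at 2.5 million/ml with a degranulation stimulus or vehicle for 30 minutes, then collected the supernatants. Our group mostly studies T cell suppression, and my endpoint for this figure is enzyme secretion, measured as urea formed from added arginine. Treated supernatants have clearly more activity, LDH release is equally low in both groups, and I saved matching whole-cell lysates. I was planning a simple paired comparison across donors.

Your endpoint is secretion of the enzyme, and an activity assay is suited to measuring that. Go ahead with the paired comparison.

A 30-minute harvest causes trouble when someone uses its arginase activity to predict what activated T cells will do. Neutrophils release a small stimulatory factor within minutes, but suppression through arginine loss takes around 48 to 72 hours of conditioning to prevail. Supernatants from the first day can consequently raise proliferation while containing plenty of uninhibited arginase. Your figure involves no T cell response, so those competing effects do not enter into it.

Subtract the appropriate sample blanks and make sure urea formation is linear with time and sample volume. Express activity per million neutrophils, or calculate percent release as 100 times supernatant activity divided by total activity from the same number of unstimulated cells. Then compare stimulus with vehicle within each donor. The low, matching LDH values argue against cell rupture as the explanation. If the difference holds across donors, "increased arginase release" is the right description.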